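Holding a condition constant can handicap candidates unequally. I have been reading about related proteins made from the same plasmid vector. One can seem inherently hard to produce, yet catch up in another vector, possibly because the message's leader interacts differently with each coding sequence. What looked like a property of the candidate belonged to the pairing.

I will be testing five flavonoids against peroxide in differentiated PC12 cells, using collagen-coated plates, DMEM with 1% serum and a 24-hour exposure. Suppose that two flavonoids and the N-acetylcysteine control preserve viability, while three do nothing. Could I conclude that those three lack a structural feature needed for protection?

My medium is their shared vector, and I could end up blaming structures for failures that depend on it. In SH-SY5Y cells, this DMEM recipe can obscure protection seen without pretreatment after a day in Neurobasal-A with antioxidant-free B27. The cause is unknown, and N-acetylcysteine protects in both, so my control settles nothing here.

For PC12 this is only a suspicion. I'll move a parallel set into Neurobasal-A with 0.4% antioxidant-free B27 a day early, confirm that they stay healthy, and retest all five at matched injury. Medium-dependent failures should show as a changed pattern of rescue. Until then, I'll describe the three only as unprotective in DMEM at that injury level.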